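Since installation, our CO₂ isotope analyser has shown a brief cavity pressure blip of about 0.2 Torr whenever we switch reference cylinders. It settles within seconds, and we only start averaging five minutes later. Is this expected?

Yes, that's expected. Switching cylinders briefly changes the inlet pressure, and the analyser's control valve takes a moment to compensate. A 0.2 Torr blip that settles in seconds will have no effect on an average that starts five minutes later, so you can carry on as you are.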